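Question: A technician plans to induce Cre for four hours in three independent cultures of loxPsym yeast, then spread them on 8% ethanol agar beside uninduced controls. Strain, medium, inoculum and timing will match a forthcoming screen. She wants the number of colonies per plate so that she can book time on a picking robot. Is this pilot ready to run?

Model answer: One unusually productive culture could mislead her, but three independent inductions will show the variation.

The design does resemble a risky one, in which survivors of a costly change are assumed to carry it although growth favours those that don't. Cells escaping Cre probably enjoy that advantage, and most colonies may be unrearranged even with blank controls. Claiming a yield of rearrangements would therefore call for genotyping, ideally after selection for a Cre reporter.

That error arises only when colonies are translated into genotypes. Her question is how many objects the robot must pick, and an unrearranged colony takes as long as any other. She should run the pilot unchanged and book time from the counts.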